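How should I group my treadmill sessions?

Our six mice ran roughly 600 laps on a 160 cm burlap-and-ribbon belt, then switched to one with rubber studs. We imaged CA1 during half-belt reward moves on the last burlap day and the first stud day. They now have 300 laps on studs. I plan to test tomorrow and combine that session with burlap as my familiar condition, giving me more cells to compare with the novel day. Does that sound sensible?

Best answer: Two equally familiar belts can carry very different CA1 codes. When a mouse repeats a task in a second environment, its place cells can become mainly tied to the goal and remain so after matched practice. Merging your sessions could therefore average two different states, while burlap versus the first stud day cannot distinguish novelty from order.

Run the remaining 300 laps before testing, or any leftover bias could just mean less training. Then keep all three sessions apart.

For each cell with a dependable field before and after the move, take the shorter distance around the loop between its peaks. Count it as spatial within w of zero, goal-referenced within w of 80 cm, and otherwise intermediate. Choose w where a fixed-reward session's shift histogram reaches chance.

If each mouse's fractions head back toward its burlap values, novelty fits. If they hold, history fits, although you need burlap-only controls to assess repeated moves.

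Let your data decide. Persistence rests on sparse belt evidence, and for reasons still unclear, other setups such as virtual reality can keep spatial coding with only slightly more goal coding.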